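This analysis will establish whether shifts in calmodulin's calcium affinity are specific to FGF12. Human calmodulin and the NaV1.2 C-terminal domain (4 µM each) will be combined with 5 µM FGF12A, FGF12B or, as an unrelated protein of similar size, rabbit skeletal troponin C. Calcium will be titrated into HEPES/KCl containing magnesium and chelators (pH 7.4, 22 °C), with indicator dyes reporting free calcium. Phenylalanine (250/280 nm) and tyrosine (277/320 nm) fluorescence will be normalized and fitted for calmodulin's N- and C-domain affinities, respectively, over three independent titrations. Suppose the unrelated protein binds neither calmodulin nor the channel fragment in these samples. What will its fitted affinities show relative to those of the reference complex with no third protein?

These optical signals report on calmodulin because its N-domain phenylalanine fluorescence falls, and its C-domain tyrosine fluorescence rises, as calcium binds. The instrument nevertheless collects light from every protein in the cuvette. Normalization removes a constant background, but any background that changes with calcium becomes part of the fitted curve.

The channel fragment fluoresces and has an EF-hand-like region, but that region is not expected to bind calcium appreciably over this range, and it is also present in the reference. FGF12 has no EF hands. Troponin C, however, is a calmodulin relative with four working calcium sites, about ten phenylalanines and two tyrosines. Its tyrosine fluorescence rises as its C-domain sites fill, at roughly submicromolar calcium in the presence of magnesium, while its N-domain sites fill in the micromolar range. At 5 µM against 4 µM calmodulin, it can contribute a signal comparable to the one being measured.

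The fitted affinities are therefore likely to differ from the reference even though troponin C binds neither partner. The tyrosine curve will blend two proteins' transitions and may be broadened or biphasic. Because binding to the channel's IQ motif weakens calcium binding to calmodulin's C-domain, the blend will probably suggest a falsely higher affinity. The phenylalanine curve may also be distorted, although the direction is harder to predict. Calcium uptake by troponin C is not itself a problem, since the dyes report free calcium, but the optical overlap will recur in all three titrations.

Such a shift would say nothing about whether the FGF12 effect is specific. We will replace troponin C with a similarly sized protein that does not bind calcium, such as soybean trypsin inhibitor, and titrate it and each FGF12 isoform alone to confirm flat signals. Shifts seen with FGF12 but not with that control will support specificity.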